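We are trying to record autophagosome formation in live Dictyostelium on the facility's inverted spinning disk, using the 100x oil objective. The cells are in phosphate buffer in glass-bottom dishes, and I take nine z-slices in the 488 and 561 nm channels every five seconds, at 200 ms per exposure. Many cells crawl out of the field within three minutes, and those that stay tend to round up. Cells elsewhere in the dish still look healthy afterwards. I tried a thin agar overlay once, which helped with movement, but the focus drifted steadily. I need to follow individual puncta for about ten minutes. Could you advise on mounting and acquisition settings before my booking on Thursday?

Cut the light dose and bring back the agar overlay. Rounding only in the imaged field points to phototoxicity, and you are illuminating for 3.6 seconds out of every five.

Start with five slices 1 µm apart, 50 ms exposures and a stack every ten seconds, about 14 times less light at the same power. Keep the 488 nm laser as low as possible, bin 2 × 2 if needed, and have the lasers blanked between exposures. If you lose track of puncta, use three slices every five seconds.

Your drift probably came from the agar drying or settling. Let cells attach for 15 minutes, then lay on a 1 cm square of 1.5 to 2% agarose in phosphate buffer, about 1 mm thick. Wick away excess liquid until they flatten, add damp tissue around the rim and close the lid. Allow 15 minutes on the stage at 22°C and use hardware autofocus if available. Ask for any heating to be switched off well beforehand.

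On Thursday, run one ten-minute test first. If only illuminated cells round up, reduce the light further or take 488 nm less often. If all do, leave more buffer under the agar. Should cells still escape, use a 60x or 63x oil objective for a wider field.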